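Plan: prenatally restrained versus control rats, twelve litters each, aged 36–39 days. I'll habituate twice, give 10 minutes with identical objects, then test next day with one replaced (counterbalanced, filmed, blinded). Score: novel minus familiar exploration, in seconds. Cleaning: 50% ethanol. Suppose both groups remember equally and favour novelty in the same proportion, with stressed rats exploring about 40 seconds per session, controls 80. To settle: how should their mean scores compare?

Your score is total exploration multiplied by proportional preference, so it carries information about both. As a rough illustration, let both groups give the novel object 65% of their time. Controls would spend 52 seconds on it and 28 on the familiar one, scoring 24. Stressed rats would spend 26 and 14, scoring 12. Lower exploration, whether from anxiety or inactivity, would have to be slight for this to be harmless, and here it is twofold. Stressed rats would need an 80% preference just to match those controls.

Less exploration could also mean too little sampling to learn the objects. However, 40 seconds is about twice a commonly used minimum of 20, and you have stipulated equal memory. Neither group comes near filling a 600-second session, so no ceiling compresses the difference.

The stressed group's mean score should therefore be about half the control mean, mimicking a memory deficit despite identical memory. Use (novel minus familiar) divided by (novel plus familiar), calculated for each rat, as your primary measure. It gives 0.30 for both groups in this example. Report total exploration separately, since that is where these groups really differ.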